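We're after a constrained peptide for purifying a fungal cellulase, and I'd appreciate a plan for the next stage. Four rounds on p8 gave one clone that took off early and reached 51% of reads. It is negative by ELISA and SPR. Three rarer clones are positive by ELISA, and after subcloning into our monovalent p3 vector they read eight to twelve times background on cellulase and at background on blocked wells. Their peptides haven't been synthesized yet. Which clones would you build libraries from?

Your three ELISA-positive clones are the ones to use. An abundant clone with negative assays is worth pursuing when all the available hits are so weak that they depend on multivalent display. In that setting, the assays can miss a good parent, and extra work on p8 may bring it within reach of p3. Your three already give clear, target-dependent signals on monovalent p3. You therefore have suitable starting points, and there is little reason to spend libraries finding out why the other clone enriched.

Go ahead with ordinary maturation on p3. Softly randomize the binding loops of each positive clone with 70:10:10:10 nucleotide mixtures, which change each residue about half the time, and keep the cysteines fixed. Pan with progressively less cellulase and stricter washes, then screen the output by ELISA.

Meanwhile, synthesize and fold the three parents to get baseline Kd values by SPR. Measure several descendants the same way, because matching ELISA readings do not guarantee matching affinities. The abundant clone can stay in your archive.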